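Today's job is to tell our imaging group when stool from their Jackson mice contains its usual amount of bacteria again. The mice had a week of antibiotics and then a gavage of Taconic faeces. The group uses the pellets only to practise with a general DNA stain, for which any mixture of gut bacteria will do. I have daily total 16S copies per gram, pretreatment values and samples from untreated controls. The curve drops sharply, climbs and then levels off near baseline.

Curves like this arise because antibiotics remove most gut bacteria, after which survivors and newcomers multiply into the vacant space. Broad-range 16S primers add them all together, whatever their origin.

That would matter if anyone wanted to claim that the Taconic community had established. Native regrowth alone can restore the total within days, whereas a gavaged community needs about a week and sometimes never takes. Such a claim would need sequencing.

But any mixture will do for this stain. The amount of bacteria is the whole question, and qPCR is a reasonable measure of it, so I can analyse the data in the ordinary way.

I will check the standard curve, blanks and inhibition controls, then plot log copies per gram for each mouse against its own baseline and the untreated range. I will report the first day on which values return to that range and stay there, calling it recovery of bacterial load. The imaging group can collect from that day onward, with no need for sequencing or another transfer.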